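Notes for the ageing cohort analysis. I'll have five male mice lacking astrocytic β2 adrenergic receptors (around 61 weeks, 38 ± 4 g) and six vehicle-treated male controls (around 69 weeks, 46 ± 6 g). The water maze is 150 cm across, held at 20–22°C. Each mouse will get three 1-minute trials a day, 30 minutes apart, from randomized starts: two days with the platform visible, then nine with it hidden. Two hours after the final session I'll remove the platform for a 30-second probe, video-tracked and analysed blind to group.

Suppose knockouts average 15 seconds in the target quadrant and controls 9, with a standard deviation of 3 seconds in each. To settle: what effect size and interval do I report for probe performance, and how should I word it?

Your heavier controls could swim more slowly, which blind tracking would not correct. However, quadrant time is much less sensitive to speed than escape latency is. Covering roughly 80 cm to reach the quadrant at 15 rather than 20 cm/s costs just over a second, well short of six. It would take considerable floating or impairment to explain the gap, and your tracks and visible-platform trials should expose that.

The controls are also eight weeks older and received vehicle, so the groups differ in more than the receptor. Eight weeks at this age is unlikely to produce a gap this large, but state both differences.

The difference is 6 seconds, with a standard error of 1.82 on nine degrees of freedom. I would write: "In a 30-second probe two hours after training, knockouts spent longer in the target quadrant than vehicle-treated controls (15 ± 3 versus 9 ± 3 seconds, mean ± SD; n = 5 and 6; chance 7.5 seconds), a difference of 6.0 seconds (95% CI 1.9–10.1; Hedges' g about 1.8)." Give ages, weights and swim speeds alongside, and describe it as better two-hour probe performance, consistent with better spatial memory, with the size of the advantage imprecisely estimated.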